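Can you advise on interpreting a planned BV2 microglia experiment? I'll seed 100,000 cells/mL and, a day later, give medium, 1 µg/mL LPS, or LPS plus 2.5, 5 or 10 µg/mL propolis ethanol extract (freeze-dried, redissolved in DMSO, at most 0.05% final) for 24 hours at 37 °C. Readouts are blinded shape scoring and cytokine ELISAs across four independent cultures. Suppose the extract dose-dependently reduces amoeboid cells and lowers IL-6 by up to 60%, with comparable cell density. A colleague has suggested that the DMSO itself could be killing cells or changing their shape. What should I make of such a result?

If I imagine this result turning out to be misleading, I first look at what the extract wells receive that the LPS wells don't. DMSO is one such thing, and the listed groups cannot separate it from propolis, particularly if solvent rises with dose. But it would have to cut IL-6 by more than half and change morphology at 0.05% or less. BV2 cells routinely tolerate 0.1%, and toxicity generally needs something roughly ten or more times your maximum. Comparable cell density also argues against killing. I would match DMSO across the wells because it is easy, but I wouldn't expect it to change the result.

Next I wonder about injury from the extract itself, since cells can stay attached while making less protein. That would escape a density check. However, injured BV2 cells tend to round up and detach, which would raise the amoeboid score. Here that score falls while density holds, so hidden toxicity large enough to explain a 60% reduction seems unlikely.

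The last blind spot I can see is extract carried into the ELISA, where polyphenols might interfere with antibody binding or peroxidase. At no more than 10 µg/mL, in protein-containing medium and with washes before detection, that should be small. It also couldn't alter blinded shape scores, so I would need a second artefact following the same dose response.

I would therefore take the result as good evidence that the propolis extract dose-dependently dampens LPS-induced inflammatory activation of BV2 cells, with DMSO an implausible explanation. The finding applies to co-treatment in this cell line and leaves open where in the LPS response the extract acts.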